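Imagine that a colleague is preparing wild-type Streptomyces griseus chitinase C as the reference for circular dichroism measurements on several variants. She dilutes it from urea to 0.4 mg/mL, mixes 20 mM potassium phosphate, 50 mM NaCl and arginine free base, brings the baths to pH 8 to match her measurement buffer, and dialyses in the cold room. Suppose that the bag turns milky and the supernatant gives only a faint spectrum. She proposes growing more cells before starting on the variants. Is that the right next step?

She should change how she makes the baths first. Arginine free base brings this dilute phosphate to around pH 10–10.5, and her adjustment cancels the rise. Working experience with this chitinase is that arginine no longer holds off aggregation once the buffer is brought back down. A larger culture would send more protein into the same conditions.

For the first bath, she should set the phosphate and salt to pH 8.0 and only then add 3.48 g/L of the free base. For the second, she should set them to pH 7.4 and then add 8.71 g/L. Neither gets any acid afterwards, and her notebook should show the pH before and after each addition. The protein needs 16 hours in the first cold bath and 6–12 hours in the second. Her concentration of 0.4 mg/mL is suitable.

Matching the measurement buffer can wait until folding is complete, when the enzyme retains near-native secondary structure in plain pH 8 phosphate. That exchange also removes arginine, which interferes with far-ultraviolet measurements. She should repeat the refold in untitrated baths, exchange into plain phosphate, and then record her reference spectrum.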